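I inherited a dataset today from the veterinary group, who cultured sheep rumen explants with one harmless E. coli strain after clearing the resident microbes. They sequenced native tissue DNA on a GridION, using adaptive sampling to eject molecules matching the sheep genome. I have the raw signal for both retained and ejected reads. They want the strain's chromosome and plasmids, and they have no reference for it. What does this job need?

I must select for Dam methylation before assembling. Escaping ejection or alignment does not make a read bacterial, and leftover sheep repeats could produce tangles and bogus plasmids.

I'll call 6mA, remove sheep alignments, and examine each remaining read's own Dam sites, treating probabilities above 0.8 as marked and below 0.2 as unmarked. I'll initially require three confident sites, at least half marked, checking that sheep reads rarely pass. These thresholds are unproven, so I'll compare against unfiltered and size-matched random assemblies, and search the rejects for small plasmids.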